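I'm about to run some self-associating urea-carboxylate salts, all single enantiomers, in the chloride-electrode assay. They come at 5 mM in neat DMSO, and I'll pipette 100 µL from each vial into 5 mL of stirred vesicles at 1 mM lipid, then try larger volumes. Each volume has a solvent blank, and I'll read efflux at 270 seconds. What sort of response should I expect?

Solvent-induced leakage is what most people would query, but your blanks will reveal it and show where to stop. Self-associating compounds also invite a question about their history, since the liquid they are added from can influence how they perform. With these salts, a plain-water stock can hide transport that is visible from DMSO. The reason is unknown, mostly aqueous stocks sometimes work, and labs report mixed outcomes, so anyone with an aqueous negative should check it from DMSO.

For that to affect you, the compound would have to be in water before reaching the vesicles. Yours goes directly from neat DMSO into the suspension, which is the recommended default.

Go ahead as written. Your first addition gives 10 mol% and about 2% DMSO, and active members should give only modest efflux there. Expect to need more than 15 mol% for 50% efflux, and some salts may never reach it. Fit the responders to the Hill equation, and report the potencies as measured from 5 mM DMSO stocks.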